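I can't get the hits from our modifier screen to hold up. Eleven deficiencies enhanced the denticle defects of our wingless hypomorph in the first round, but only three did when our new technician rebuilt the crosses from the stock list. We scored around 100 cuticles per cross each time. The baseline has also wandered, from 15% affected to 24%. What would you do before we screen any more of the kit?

I'd pause the screen and stabilize the baseline, then retest all eleven. Most likely, many of the first hits were sampling noise on top of a drifting control. With 100 cuticles and 20% affected, the 95% interval is about eight points either way, so even 15% versus 24% could be chance. Hits selected for extreme scores also tend to shrink on retesting.

1. Check the scoring first, since it needs no new crosses. Have both people score the same coded slides from both rounds. If they disagree, agree on severity classes with reference photographs and score blind from then on.
2. Compare the rebuilt crosses with the originals. Check stock numbers, balancers and especially which parent carried the deficiency, because a maternal enhancer can disappear in the reciprocal cross. Confirm doubtful stocks by failure to complement a known lethal in the interval.
3. Standardize the denominator. Use fluorescent balancers to select the right genotype, and count hatched larvae as well as unhatched embryos. Check each deficiency without the wingless allele too, in case it causes defects itself.
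4. Run five or six independent control crosses on different days, fixing temperature, food, parental age and collection time. At 100 cuticles each, a standard deviation near four points is just sampling. Much more suggests variable conditions or background, and persistent drift would justify isogenizing the hypomorph stock.
5. Retest the eleven in three independent crosses each, with concurrent controls in the kit's background where available. About 300 cuticles per genotype gives roughly 80% power to detect a rise from 20% to 30%, if crosses agree well. Include a known pathway enhancer and a few original negatives.

Prioritize the three that repeated, confirming them with overlapping deficiencies and then single-gene alleles. When you resume, treat the first pass as provisional and require an independent repeat. If a known enhancer won't separate reliably from the control, switch to a more robust sensitized background, such as an adult wing or eye phenotype.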